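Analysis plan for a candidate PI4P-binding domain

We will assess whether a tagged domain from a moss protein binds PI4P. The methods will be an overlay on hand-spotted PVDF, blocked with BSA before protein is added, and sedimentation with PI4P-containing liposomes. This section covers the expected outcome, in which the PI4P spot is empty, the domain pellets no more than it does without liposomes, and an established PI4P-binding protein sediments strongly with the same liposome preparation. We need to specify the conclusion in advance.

This outcome will be reported as no detectable PI4P binding under the conditions tested.

An empty spot on a pre-blocked membrane would not justify that statement by itself. With lipids spotted by hand on PVDF, a separate blocking stage can weaken genuine signals or remove them altogether. Where the overlay has to carry the question, the dried membrane should go directly into fresh blocking buffer containing the protein for 1.5 hours.

Here the conclusion has separate support. Sedimentation involves no blocking, so its negative result cannot come from the order of the overlay steps. The reference protein establishes that these liposomes present PI4P in a form that can be bound and that bound protein is recovered in the pellet.

We will compare the domain's pellet fraction with its liposome-free background, and show the reference protein beside it. The overlay will be presented as consistent with those measurements, with its blocking order stated in the methods. No further overlay will be scheduled, and the domain will be classed as showing no detectable binding to PI4P.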